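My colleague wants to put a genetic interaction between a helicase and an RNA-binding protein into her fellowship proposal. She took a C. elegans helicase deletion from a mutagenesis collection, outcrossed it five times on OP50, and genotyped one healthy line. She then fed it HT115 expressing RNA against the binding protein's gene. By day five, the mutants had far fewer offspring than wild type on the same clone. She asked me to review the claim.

Most people would first repeat the counts and add the mutant on empty vector. That control is necessary, but if it also looks poor, it cannot show whether the helicase is responsible. A linked mutation can survive five outcrosses, stay quiet on OP50, and impair growth and fertility on HT115 without RNAi. The copper importer mutation in RB2355 has this dependence on food, though nobody knows how typical it is.

I would ask her for several homozygous outcrossed lines and an independent CRISPR null. She should raise them, the original stock and wild type from bleached eggs on OP50 and pure empty-vector HT115, since a trace of OP50, even 1%, can disguise the problem. She should time three replicates of over 50 animals to mid-L4, allow at least five days, and count complete broods.

Only lines matching the new null on HT115 should go forward. The interaction belongs in the proposal if knockdown reduces broods more in both alleles than in wild type, each relative to its own empty-vector control.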